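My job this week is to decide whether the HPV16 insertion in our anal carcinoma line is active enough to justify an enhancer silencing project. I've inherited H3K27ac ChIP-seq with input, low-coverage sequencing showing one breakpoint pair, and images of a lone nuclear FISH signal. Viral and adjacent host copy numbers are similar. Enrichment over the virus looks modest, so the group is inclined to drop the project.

Ordinarily I'd read viral ChIP/input as this locus's activity, but it averages every copy, and an unnoticed, silent virus-only array would dilute it. Our breakpoints, lone signal and similar copy numbers all permit such an array.

Before advising, I'll comb DNA and look for continuous viral FISH tracts alongside alternating virus-flank patterns. I'll also blot DNA cut once within HPV16: junction-band intensity over total viral signal approximates the alternating array's share. If that share is small, the average says little about our locus. I'll base the decision on junction-spanning and flanking ChIP fragments.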